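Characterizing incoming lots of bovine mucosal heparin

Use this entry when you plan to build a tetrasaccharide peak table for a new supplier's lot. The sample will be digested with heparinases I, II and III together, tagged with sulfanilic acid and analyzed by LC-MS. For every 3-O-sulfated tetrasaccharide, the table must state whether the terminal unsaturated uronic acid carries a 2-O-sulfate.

1. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, to set the reaction conditions.
2. Add 20 milliunits of Δ4,5 2-O-sulfatase. Δ4,5-Glycuronidase resistance cannot decide this position, because roughly half the resistant tetrasaccharide peaks in these digests lack terminal 2-O-sulfate.
3. Incubate for 24 hours at room temperature to allow desulfation.
4. Run LC-MS alongside untreated digest, since products often join existing peaks.
5. Record terminal 2-O-sulfation for each peak that converts to a product 80 Da lighter.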